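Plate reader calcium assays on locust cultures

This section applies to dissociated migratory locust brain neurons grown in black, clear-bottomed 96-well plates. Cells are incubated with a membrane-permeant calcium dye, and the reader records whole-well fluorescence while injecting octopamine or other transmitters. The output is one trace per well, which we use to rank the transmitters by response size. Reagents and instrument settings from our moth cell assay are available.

1. Start with Cal-520 AM (8 µM, 90 minutes, 30 °C). Cultured locust neurons rapidly compartmentalize and expel several common AM dyes, so the moth recipe could make active transmitters look inactive.
2. Inspect wells under a microscope for diffuse fluorescence, because the reader also counts trapped dye.
3. Inject 5 µM calcimycin into separate wells at the beginning and end of the run. This ionophore bypasses receptors, so weak signals implicate the dye. Brain cultures need this verification even with Cal-520.
4. If late signals drop, shorten the run or revise loading. Otherwise, reading order will bias the ranking.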